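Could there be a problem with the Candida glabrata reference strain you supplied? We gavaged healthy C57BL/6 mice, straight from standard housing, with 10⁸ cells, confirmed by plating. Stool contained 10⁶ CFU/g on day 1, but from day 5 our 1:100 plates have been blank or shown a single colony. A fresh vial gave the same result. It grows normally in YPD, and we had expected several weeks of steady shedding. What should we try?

Plate undiluted and 1:10 homogenate first, because your 1:100 plates can't distinguish clearance from low carriage. With 50 mg of stool in 1 mL and 0.1 mL plated, one colony at 1:100 represents 20,000 CFU/g, while carriage with intact gut bacteria may be only about 10³. The day 1 count mostly reflects inoculum passing through. Normal growth and the same result from two vials make a faulty stock unlikely.

Untreated C57BL/6 mice carry C. glabrata for three weeks or clear it within days, depending on the lab, so yours may well have cleared it. To check, plate stool from several cages on YPD with chloramphenicol on days 1, 3, 7, 14 and 21, and culture cecal contents at the endpoint. If most mice plateau and stay positive, you have a working model.

If clearance is real or you need heavy shedding, give antibiotics in the drinking water, with protocol approval, accepting that the microbiota will change. Use ampicillin at 1 mg/mL, or penicillin at 1,500 U/mL plus streptomycin at 2 mg/mL, starting about four days before gavage and continuing throughout. Keep your 10⁸ dose, replace the water every two to three days, and monitor drinking and weight. Compare five treated and five untreated mice in separate cages. Treated mice should hold around 10⁶ CFU/g or more.

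If treated mice also clear it, plate stool on antibiotic-free medium to check for resistant bacteria, which would call for a different regimen. If bacteria are suppressed, try an established gut colonizer such as BG2, since isolates differ.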